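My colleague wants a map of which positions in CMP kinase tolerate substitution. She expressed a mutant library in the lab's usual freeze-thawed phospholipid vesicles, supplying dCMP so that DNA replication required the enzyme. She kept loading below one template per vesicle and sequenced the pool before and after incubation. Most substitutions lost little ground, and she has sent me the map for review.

The apparent tolerance may come from working kinases feeding nucleotides to vesicles that hold broken ones. Neither the product's charge nor sparse DNA loading guarantees against this.

Before interpreting the map, she should prepare vesicles with about 30 mol% cholesterol to lower permeability. For both membranes, she should load wild-type and dead templates separately, then incubate them alone and mixed equally after thawing is finished, with DNase outside. If qPCR shows dead DNA amplifying more in the mixture, the scores are compromised. She should then repeat the selection in the better-enriching membrane, expecting some residual sharing.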